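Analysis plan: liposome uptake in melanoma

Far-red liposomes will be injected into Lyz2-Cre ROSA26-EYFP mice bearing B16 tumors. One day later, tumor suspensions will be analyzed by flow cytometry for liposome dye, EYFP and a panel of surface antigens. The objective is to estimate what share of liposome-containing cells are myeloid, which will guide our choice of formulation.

Surface markers will define myeloid identity, because EYFP-negative cells may include many myeloid cells. Tumor labeling can lie far below healthy blood values despite homozygous Cre. Rough expectations for mammary tumors are 20% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. Findings vary across laboratories, and melanoma requires its own measurements.

An endpoint pilot will therefore measure EYFP within each marker-defined population against Cre-negative tumor bearers. Matched blood and lung will provide references, with lung neutrophils expected to label better and alveolar macrophages almost completely.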